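Dark spots appear in fluorescent gelatin wherever cells digest it. Some lie beneath the cells, and others lie far away, probably made by protease released in vesicles. The distant spots can change much more, so a combined count understates their response.

Now take yeast transcripts catalogued as accumulating when a particular nuclease is lost. Some entries, possibly misclassified, fail that test, and they put a dip in the average chromatin profile that confirmed members lack. Both summaries misdescribe their parts.

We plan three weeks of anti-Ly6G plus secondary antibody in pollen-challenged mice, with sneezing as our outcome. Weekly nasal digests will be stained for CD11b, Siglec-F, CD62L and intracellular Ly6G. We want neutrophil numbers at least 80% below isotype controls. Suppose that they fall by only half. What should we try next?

Our neutrophil gate is another mixed catalogue. One subset could respond strongly, like the distant spots, while another lags, like the doubtful transcripts. We might then discard an informative experiment as a failure. Unlike misclassified entries, though, both subsets belong, so we keep both.

Before changing the dose, reopen the files. This regimen can deplete Siglec-F+ neutrophils more consistently than Siglec-F− ones. We don't know why, and other labs get mixed results, so check. Split the Ly6G+ cells by Siglec-F, compare absolute counts with controls at every harvest, and apply your 80% criterion to each subset. Then interpret sneezing according to which population was lost, and when.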